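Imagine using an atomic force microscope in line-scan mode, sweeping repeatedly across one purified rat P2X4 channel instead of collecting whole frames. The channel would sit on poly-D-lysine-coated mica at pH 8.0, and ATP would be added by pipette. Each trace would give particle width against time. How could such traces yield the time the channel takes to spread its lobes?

Write the mean width as w(t) = w₀ + Δw × p(t), where w₀ is resting width, Δw is the full change and p is the fraction spread. In a simple one-way model, dp/dt = k(1 − p), so constant k gives a half-time of ln 2/k.

However, k depends on the ATP reaching the channel, and possibly on pH and attachment. A trace cannot separate these, however fast you sweep. On polylysine, this channel can need minutes and high doses for a change that otherwise takes seconds. Which factor dominates is unknown, so adopt the whole set of conditions that gives the fast response.

Treat uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Adsorb and scan in calcium-free 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Add 200 µM caged ATP, record w₀, and uncage with UV at t = 0. Include a UV-only control.

Many particles will move, and sliding off the line also changes apparent width. Time the response on uncoated mica, switching to whole frames wherever particles wander.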